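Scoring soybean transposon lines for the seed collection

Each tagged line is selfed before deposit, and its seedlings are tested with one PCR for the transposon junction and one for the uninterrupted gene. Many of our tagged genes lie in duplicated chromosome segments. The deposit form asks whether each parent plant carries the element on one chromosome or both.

Most people would verify the primers on wild-type DNA and score two bands as hemizygous. Treat that score as provisional.

1. Sequence the "uninterrupted" band from each two-band plant, because primers deprived of their target can amplify a same-sized duplicate. Wild-type DNA conceals this.
2. Inspect bases that distinguish the copies. Duplicate sequence alone indicates a probable homozygote, which should lose the band with more selective primers.
3. If a dozen or more carriers all give target sequence, suspect an abnormal insertion, because about a third should be homozygous.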